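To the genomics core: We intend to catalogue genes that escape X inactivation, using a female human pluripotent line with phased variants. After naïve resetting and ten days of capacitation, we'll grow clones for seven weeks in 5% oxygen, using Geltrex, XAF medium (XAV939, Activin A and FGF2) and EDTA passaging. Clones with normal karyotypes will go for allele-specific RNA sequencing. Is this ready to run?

Reply: You will be looking for exceptions to a rule long after the rule was put in place. If the underlying state weakens in the meantime, its failures will look just like true exceptions. Keeping some of the original inducing conditions gives no assurance that it will hold.

In your case, a gene reactivated in culture and a gene that naturally escapes will both give reads from two alleles. Continued Wnt inhibition in XAF does not secure the inactive X, and seven weeks is about long enough for XIST to disappear in it. Cells in E8 still express XIST at that age. No one knows why, and the comparison hasn't been established across lines, but your catalogue is likely to come out too long. A normal karyotype would give you no warning.

Before starting, change the expansion medium to E8. Bank cells and save RNA and coverslips when capacitation finishes, check XIST against that RNA every few passages, and harvest as early as library input allows. At three weeks and at harvest, stain for H3K27me3 together with RNA-FISH for XIST and XACT. Exclude clones in which many nuclei have lost both the XIST cloud and the H3K27me3 domain. Send us those that retain the overlapping marks, even if XACT is biallelic, because a newly inactive X can go on expressing it.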